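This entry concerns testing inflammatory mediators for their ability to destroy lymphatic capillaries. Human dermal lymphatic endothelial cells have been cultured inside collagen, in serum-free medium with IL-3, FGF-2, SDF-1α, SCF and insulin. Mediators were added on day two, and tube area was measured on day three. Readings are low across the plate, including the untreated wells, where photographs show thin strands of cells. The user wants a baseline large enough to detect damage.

Most people first reach for fresh growth factors or seed more cells. Neither addresses the likely problem. This mixture suits blood endothelium, but lymphatic cells given nothing else mainly produce cords, which apparently fragment instead of maturing. There are few tubes for a mediator to destroy.

Start again, and put forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM) in the initial feed. Together they raise cyclic AMP and inhibit p38 and HDAC6. Hollow, branched networks should develop in two to three days, and neither VEGF-C nor phorbol ester is required.

1. Combine the drugs with Medium 199, insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SDF-1α and SCF (40 ng/mL each).
2. Cast passage 3–9 cells (2 million/mL) in collagen I (2.5 mg/mL).
3. After 30 minutes of polymerization, feed without delay. Leave the drugs out of some wells, and image from seeding to separate poor assembly from later loss.
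4. At 48 hours, replenish all factors and drugs and introduce the mediators, retaining unchallenged wells.
5. At the same time, give positive control wells TNFα (10 ng/mL), IFNγ (10 ng/mL) and thrombin (1 µg/mL). This combination causes regression despite the drugs.
6. Fix 24 hours later. Check for lumens in CD31-stained confocal cross-sections, and score tube area at preset locations.

Treat an inactive mediator with caution, since the drugs may conceal its effect. IL-1β, for instance, causes no regression here. Its receptor may be scarce, but the same drugs also shield blood endothelial tubes from it. To check for masking, remove the drugs at 48 hours and compare gels with and without the mediator.

The recipe has mostly qualitative support from one laboratory. Validate it before using other lymphatic cell sources or going beyond 72 hours. Whether every drug is necessary is unknown, so leave each out in turn before dropping any.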